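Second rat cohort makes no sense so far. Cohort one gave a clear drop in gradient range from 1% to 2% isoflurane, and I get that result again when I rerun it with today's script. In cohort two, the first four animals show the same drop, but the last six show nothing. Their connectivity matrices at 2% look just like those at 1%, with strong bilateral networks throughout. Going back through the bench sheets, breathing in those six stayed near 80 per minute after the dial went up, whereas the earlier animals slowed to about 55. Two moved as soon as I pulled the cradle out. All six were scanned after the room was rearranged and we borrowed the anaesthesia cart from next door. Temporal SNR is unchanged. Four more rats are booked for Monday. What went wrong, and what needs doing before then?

Those six were almost certainly underdosed: fast breathing, movement and preserved networks all suggest the borrowed cart wasn't delivering 2%. Before Monday:

1. Measure isoflurane with a gas analyser at the vaporiser outlet and nose cone, at both settings and your usual flow.
2. If the outlet reads low, check the fill level, seating and service date, and swap the vaporiser if necessary.
3. If only the nose cone reads low, leak test the tubing, check the cone's fit and reduce excessive scavenging.

Without an analyser, get the original cart back and leak test it, or postpone. On Monday, allow 10 to 15 minutes at 2% and confirm breathing slows towards 55 before scanning.

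Exclude the six from the dose comparison, tell your vet about the light anaesthesia, and ask whether rescanning is permitted.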